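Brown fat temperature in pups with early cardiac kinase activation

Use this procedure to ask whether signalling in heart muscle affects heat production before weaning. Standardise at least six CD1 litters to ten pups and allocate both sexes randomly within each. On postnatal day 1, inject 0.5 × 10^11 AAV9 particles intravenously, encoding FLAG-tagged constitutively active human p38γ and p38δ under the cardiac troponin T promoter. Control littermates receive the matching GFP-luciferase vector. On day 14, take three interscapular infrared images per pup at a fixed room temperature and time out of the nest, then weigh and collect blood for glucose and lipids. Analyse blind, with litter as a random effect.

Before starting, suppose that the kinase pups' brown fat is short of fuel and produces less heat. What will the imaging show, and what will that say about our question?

An infrared camera reads the outer surface of the pup, so less heat from the interscapular pad should give a cooler patch, provided the overlying layers are comparable. By day 14 those layers include fur, which blunts the signal. A growth-delayed pup could have a thinner coat and look warmer, or cool faster because it is small. Reversing the result would probably take a visible difference in coat, and body weight is already recorded. Handling and time out of the nest stimulate brown fat in both groups, which should help expose a fuel shortage, while bleeding comes too late to affect the images.

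The vector also reaches tissues beyond the heart. AAV9 enters liver and skeletal muscle, where leaky kinase expression could alter metabolism independently. However, the troponin T promoter strongly favours cardiomyocytes, and episomal genomes are rapidly diluted in growing liver. Weak expression in immature muscle would have to rival the effect of much stronger expression in a continuously working heart, which is unlikely. A FLAG blot of heart, muscle, liver and brown fat would document this. The control shares the capsid exposure and injection, and its luciferase has no meaningful heat output.

Finally, the kinases could impair cardiac output enough to cool the skin through reduced perfusion. That would require substantial dysfunction, and it would still be an effect originating in the heart, so it bears mainly on the mechanism.

The imaging should therefore show a lower interscapular temperature in kinase pups than in their control littermates, perhaps by several tenths of a degree to a degree as a rough estimate. That would support the conclusion that activating p38γ/δ in heart muscle is sufficient to affect heat production before weaning. The images alone would not identify fuel shortage as the cause, although lower blood glucose or lipids would support it.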